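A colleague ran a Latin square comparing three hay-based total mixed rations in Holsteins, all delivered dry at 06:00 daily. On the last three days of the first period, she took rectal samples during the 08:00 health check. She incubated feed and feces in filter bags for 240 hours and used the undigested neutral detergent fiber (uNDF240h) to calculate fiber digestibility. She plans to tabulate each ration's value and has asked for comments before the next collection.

The collection time should change. Fecal uNDF240h cycles daily and swings proportionally more than fecal NDF. On this feeding routine, the marker and calculated digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours. Her samples all fall at hour 2, so her values probably run low, by perhaps one to three points. Rotating cows through rations cannot remove an error that every period repeats.

She should collect at 14:00, eight hours after feeding, for three days. Alternatively, she can average samples from 18:00 and the next 06:00 delivery, so that peak and trough roughly cancel. With dry matter concentrations, the calculation remains:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]

She should also keep the 08:00 collection so that periods remain comparable, labeling those results as likely underestimates without adjusting them. Evidence for these times is limited, so she should check several cows against composites collected every 2–3 hours around the clock.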